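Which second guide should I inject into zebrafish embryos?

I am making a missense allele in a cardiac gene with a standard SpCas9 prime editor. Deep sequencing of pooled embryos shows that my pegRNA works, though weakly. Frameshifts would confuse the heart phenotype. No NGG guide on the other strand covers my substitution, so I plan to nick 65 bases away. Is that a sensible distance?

It is a sensible fallback, but that guide can nick alongside the pegRNA on unedited DNA, inviting frameshifts. You may still have an edit-specific (PE3b) option, because SpCas9 also recognizes NAG weakly. Write out your mutant allele and look on that other strand for NAG protospacers covering the substitution, ideally within ten bases of the PAM. Impose no minimum distance between nicks. Inject these first, with pegRNA-only siblings for comparison. Support for NAG is limited, and an inactive guide looks clean too, so keep one only if editing rises while indels stay low.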